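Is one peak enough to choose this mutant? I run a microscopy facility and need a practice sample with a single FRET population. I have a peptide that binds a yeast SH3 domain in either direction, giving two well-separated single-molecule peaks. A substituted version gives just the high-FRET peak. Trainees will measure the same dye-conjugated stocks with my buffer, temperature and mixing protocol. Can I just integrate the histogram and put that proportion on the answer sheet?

Yes, integrating is right for this purpose.

You would need more if you were predicting how the peptide binds without its dye. A fluorophore, even on an end residue, can disfavor one direction and make a mild substitution seem decisive, although the parent still shows both peaks. Answering that question takes an independent measurement of the substituted peptide with and without label.

Your trainees, however, will use the same conjugates under your conditions. Whether the substitution produces the single population alone or with help from the dye, they will be sampling the population you measured.

Apply your normal background and channel corrections, and exclude molecules lacking an active donor or acceptor. Use the parent peptide to locate both peaks, then fit those two components to the new histogram. The high-FRET proportion is its area divided by the sum of both areas. Repeat with freshly mixed samples to set a reasonable tolerance, and describe the missing population as below detection. Put that value on the sheet with the stock names and protocol.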